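Slower growth is easily misread as proof that a respiratory inhibitor has worked fully. Yet at a dose taken from human cancer cells, mouse melanoma cells can slow down while still respiring, possibly because the drug's binding site differs.

Microscopists can be similarly misled when enlarging trypanosomes in a gel. The gel's swelling factor underestimates the final spacing of surface microtubules, probably because expansion depends on composition. Both numbers describe the reference better than the target.

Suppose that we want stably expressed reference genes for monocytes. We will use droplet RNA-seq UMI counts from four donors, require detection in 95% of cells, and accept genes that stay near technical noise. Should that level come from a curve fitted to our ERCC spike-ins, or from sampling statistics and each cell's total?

The first route takes its tolerance from another kind of RNA, and so, like the human dose or gel factor, imposes the source's traits. Spike-ins can be much noisier than endogenous genes, for reasons unresolved, so fluctuating genes could be certified stable.

Take the second route, because depth-adjusted endogenous noise can be essentially Poisson.

1. Exclude spike-ins before finding the total N for each of the n cells.
2. Using gene counts k, calculate M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1).
3. Check that uniform RNA droplets give V/M near one, since other groups' findings vary.
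4. Among similarly abundant candidates, prefer those nearest one in every donor.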